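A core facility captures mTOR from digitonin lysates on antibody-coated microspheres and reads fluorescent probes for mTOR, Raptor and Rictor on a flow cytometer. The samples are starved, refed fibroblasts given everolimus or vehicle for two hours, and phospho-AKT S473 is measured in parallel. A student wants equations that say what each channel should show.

Start with what makes a bead fluoresce. After background subtraction, the Rictor signal is approximately F = k × M × f × s. Here k is detection efficiency, M is captured mTOR, f is the fraction bound to Rictor in the cell, and s is the fraction of those associations surviving extraction.

Divide by the mTOR signal and then by the vehicle ratio. If detection is unchanged, relative recovery is R = (f × s with drug) / (f × s with vehicle).

AKT phosphorylation arises differently. At steady state, the phosphorylated fraction is roughly P = a / (a + b), where a and b are kinase and phosphatase rates, both subject to feedback.

Because s never enters P, and feedback can offset changes in f, unchanged P does not imply R = 1. Brief everolimus can lower both Rictor and Raptor recovery while sparing phospho-AKT. Conversely, an ATP-competitive inhibitor can lower P while barely moving R.

Therefore calculate R for each partner and report P separately. Check for epitope masking, which changes k, with a denaturing blot. R cannot separate f from s, so it cannot establish dissociation inside cells.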